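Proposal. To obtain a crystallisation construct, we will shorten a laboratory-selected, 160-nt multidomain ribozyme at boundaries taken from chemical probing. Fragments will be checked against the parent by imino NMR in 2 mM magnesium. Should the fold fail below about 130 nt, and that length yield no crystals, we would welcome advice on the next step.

Review. Your lower limit would rest on the first removal that does harm. Such harm can come from an element that stays behind and is newly free to interfere. In gene regulation, deleting one set of DNA sites can unleash a repressor, and deleting the repressor's sites too restores expression. Only the logic carries over, but here a strand deprived of its partner might invade the core, and you would abandon compact constructs that fold well.

RNA can regain its native fold on further shortening, and success can rest on a terminal nucleotide or two that probing doesn't single out. The evidence is limited and comes from magnesium-free conditions, so check it in your buffer. Cut a 10-nt ladder from both ends, then make asymmetric fragments extending well below 130 nt, watching for native imino peaks to return. Scan promising intervals one nucleotide at a time. Take the shortest fragment with all core signals and no new ones, and confirm its NOESY and catalytic activity before setting trays.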